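At 3.56 ppm, magnetic resonance spectra of brain show a peak credited to myo-inositol. In mouse lumbar spinal cord, that peak is probably mostly glycine, so a rise can be mistaken for the glial reaction that myo-inositol signals.

On chromatography plates, extracts of Trichoderma fungi can give a spot level with the plant hormone auxin, yet stain another colour and weaken when the hormone's precursor is supplied.

Both times, a shared position lends a stranger a familiar name.

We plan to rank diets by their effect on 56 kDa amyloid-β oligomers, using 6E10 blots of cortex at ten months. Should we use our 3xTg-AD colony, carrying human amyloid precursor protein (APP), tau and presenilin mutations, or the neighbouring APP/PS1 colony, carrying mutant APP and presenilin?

Here the position is 56 kDa, and the stranger may be tau. Limited evidence shows that mice with mutant human tau but no human APP can give a 6E10 band near 55 kDa, possibly by cross-reaction. A diet that lowered tau could then be credited with lowering oligomers. Prefer APP/PS1, which has no human tau. If 3xTg-AD must be used, a band offers no telltale colour, so add a control animal:

1. Run tau-only transgenic cortex, matched for age and extraction, beside wild-type.
2. Confirm on a duplicate blot that its human tau at least equals the samples'.
3. If it gives the band, exclude that band from the ranking until identified. Do not subtract it, because tau levels differ between lines.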